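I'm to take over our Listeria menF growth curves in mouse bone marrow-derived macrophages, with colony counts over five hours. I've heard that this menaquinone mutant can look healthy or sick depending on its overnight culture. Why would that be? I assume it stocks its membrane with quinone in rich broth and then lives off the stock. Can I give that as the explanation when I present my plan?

The effect itself I can state flatly: the mutant multiplies normally for hours after rich broth and is impaired after menaquinone limitation. Carryover is only the likely reason, since a night of limitation might leave cells generally unfit. Either way, broth alone gives half the answer. I'll present carryover as probable and grow both mutant and wild type in broth and in minimal medium with ample or 25 ng/ml menaquinone. Then I'll infect at equal viable counts, with and without 50 μg/ml add-back, and measure growth from a count taken after entry.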